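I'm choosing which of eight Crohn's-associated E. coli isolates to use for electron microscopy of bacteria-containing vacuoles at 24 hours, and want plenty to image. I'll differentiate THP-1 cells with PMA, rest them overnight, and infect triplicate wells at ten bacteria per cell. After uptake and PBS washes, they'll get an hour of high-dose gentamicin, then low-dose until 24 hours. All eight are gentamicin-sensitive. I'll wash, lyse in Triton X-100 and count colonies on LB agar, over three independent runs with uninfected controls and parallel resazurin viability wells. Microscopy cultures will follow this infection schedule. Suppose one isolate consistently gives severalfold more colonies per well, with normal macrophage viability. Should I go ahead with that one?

Colonies per well at 24 hours combine uptake, survival and replication, so the leading isolate might simply enter macrophages more readily. That would matter if you were claiming better intracellular growth. For microscopy, you need bacteria to be abundant at that time under that schedule, which is what you are measuring. Normalising to an early count could even favour an isolate that leaves you less to image.

Extracellular survivors could inflate the count, particularly if an isolate forms adherent clumps. However, all eight are gentamicin-sensitive, the drug stays present throughout, and you wash before lysis, so this is unlikely to explain a consistent severalfold lead. Gentamicin entering the cells, or differences in Triton tolerance, might depress counts for some competitors, but neither would remove the live bacteria you recovered from the winner.

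Macrophage loss could also affect the ranking, since a damaging isolate would expose itself to gentamicin and give fewer colonies. Yet that isolate would be a poorer source of intact cells for sectioning. Resazurin is only an approximate measure of cell health, but a normal signal alongside high recovery is the combination you want.

What plating cannot show is where the bacteria sit. They could be concentrated in a minority of macrophages, which would mean searching more sections, although nothing here suggests that another isolate would be better distributed. They could also be cytosolic, but Crohn's-associated E. coli typically persist in membrane-bound compartments, and the microscopy itself will show this directly.

Yes, I would go ahead with that isolate as planned. I am fairly confident that it carries the lowest risk of leaving you with too few bacteria-containing vacuoles to image.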